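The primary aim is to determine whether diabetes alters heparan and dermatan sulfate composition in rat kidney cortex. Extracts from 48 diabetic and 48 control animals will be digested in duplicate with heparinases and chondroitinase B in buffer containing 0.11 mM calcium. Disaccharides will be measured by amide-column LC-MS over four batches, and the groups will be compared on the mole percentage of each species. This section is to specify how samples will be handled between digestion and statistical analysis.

All completed digests will receive EDTA to a final 2.5 mM before being heated at 95 °C for 10 minutes. After centrifugation (3364 × g, 5 minutes), supernatants will be spun under the same conditions through a 30 kDa cellulose plate (Millipore MSUN03010). Filtrates will be injected after 1:1 dilution with acetonitrile in glass.

Heat inactivation alone is insufficient because the endpoint requires stable resolution. With calcium-containing digests, amide separation deteriorates relatively quickly in the absence of EDTA and persists in its presence. The support for this is practical observation rather than a designed comparison. Polyethersulfone and polypropylene plates are excluded because they leach substantial PEG-like polymer into water/acetonitrile. PEG can suppress ionization, and uneven suppression would distort the mole percentages.

Each batch will contain equal numbers of diabetic and control samples in random order. Peak areas will be normalized to the internal standard and calibrated against disaccharide standards given the same EDTA addition and cellulose filtration. Duplicates will be averaged, and group differences will be reported with 95% confidence intervals.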